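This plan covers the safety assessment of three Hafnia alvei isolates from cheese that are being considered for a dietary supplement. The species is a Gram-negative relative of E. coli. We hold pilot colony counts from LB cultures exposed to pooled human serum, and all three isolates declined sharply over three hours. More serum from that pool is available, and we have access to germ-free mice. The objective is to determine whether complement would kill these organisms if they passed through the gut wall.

The conventional assessment would repeat the LB assay, but that could reproducibly overstate safety. E. coli killed after LB can multiply in serum after glucose minimal medium, and cells from the mouse gut appear to resemble the latter. That evidence is narrow, so we will check Hafnia directly.

1. Each isolate and the sensitive and resistant controls will be grown in both LB and M9 salts with 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂. Starters will be washed and diluted 1:100. We will omit iron, yeast extract and casamino acids, supplying only required nutrients. Rich broth with bile or without oxygen will not replace M9.
2. Cultures will grow at 37°C for 16–24 hours, with growth curves used to match phase.
3. Cells will be washed twice in PBS and adjusted to about 10⁶ CFU/mL in PBS with calcium and magnesium, using optical density calibrated for each isolate and medium. They will be assayed promptly, without broth recovery.
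4. Germ-free mice will carry single isolates for five days, with priority given to any isolate for which the media disagree. Fresh feces will be suspended, spun slowly to remove debris, and washed. These bacteria will not be cultured, since regrowth may erase their gut-adapted state.
5. One part cells will be mixed with nine parts normal or heat-inactivated serum. Colonies will be counted at zero, one and three hours, with repeats on separate days.
6. We will calculate an uncapped F = CFU(t)/CFU(0). Values below, near and above one mean killing, persistence and replication, respectively. Complement's contribution will be log₁₀(F in inactivated serum/F in normal serum).

After verifying the controls in both media, we will report every condition and judge each isolate on its highest survival in normal serum. Replication will flag a hazard without demonstrating gut escape or human disease.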